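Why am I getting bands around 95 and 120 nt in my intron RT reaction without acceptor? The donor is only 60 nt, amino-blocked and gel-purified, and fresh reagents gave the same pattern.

Most likely, the RT is using your donor or primer as an acceptor. An amino block stops the donor being extended, but the enzyme can still jump onto it, at its end or internally.

1. The 120 nt band fits a switch onto a second donor's end. Reduce the donor to roughly equimolar with primer, or purify the annealed duplex.
2. The 95 nt band fits entry partway along a second donor. If your primer is about 35 nt, it could also be free primer serving as acceptor or initiating directly at the donor's end. Removing excess primer should suppress those two.
3. Either could be cDNA folding back and copying itself. Try shorter incubations and higher salt, around 450 mM NaCl.

To distinguish them, titrate extra donor and unlabeled primer separately, and treat with NaOH before running a hot urea gel to exclude persistent hybrids. Switching products should increase with their oligo, whereas fold-back products shouldn't. If it's still unclear, sequence both bands.

With acceptor present, these can comigrate with genuine product, so sequence the longer bands and count only the acceptor-containing share.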